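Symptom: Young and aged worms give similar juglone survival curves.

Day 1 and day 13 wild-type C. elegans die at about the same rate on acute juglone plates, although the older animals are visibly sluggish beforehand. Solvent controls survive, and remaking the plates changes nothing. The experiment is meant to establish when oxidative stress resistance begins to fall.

**Likely cause:** The two ages may lie on opposite sides of a peak. Juglone resistance can be highest around day 3, while day 1 adults can be even more sensitive than old ones. Matching endpoints therefore cannot rule out a decline.

**Fix:** Fill in days 3, 5 and 8, tracking time since the final molt. Raise staggered cohorts with 25 µM FUdR from adulthood, then challenge every age simultaneously on one fresh batch. Check hourly, with twenty animals per age in each of at least three biological replicates. Date the decline from the maximum you observe.

**Verify:** Compare the age order under chronic 2–4 mM paraquat and 37°C plate heat. Include early juglone and heat groups without FUdR. Day 1 weakness seen only on juglone is assay-specific. Pumping rates and dye permeability can hint at exposure differences, but greater juglone uptake is unproven, and early gains can reflect real protection.

**Limits:** Early age trends are inconsistent across laboratories. Reproduce the peak with your own dose and staging before dropping any ages.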